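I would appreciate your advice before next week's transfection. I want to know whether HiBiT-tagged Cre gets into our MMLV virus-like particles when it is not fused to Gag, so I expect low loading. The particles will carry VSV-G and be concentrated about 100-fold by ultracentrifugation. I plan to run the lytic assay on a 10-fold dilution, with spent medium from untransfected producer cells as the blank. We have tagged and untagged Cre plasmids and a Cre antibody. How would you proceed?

Use the untagged Cre plasmid to make your real control. Once concentrated, MMLV/VSV-G particles give lytic HiBiT signal with no tag present. Your spent medium will read negligibly, so subtracting it would assign that light to Cre. The background is only about a hundredth of what tagged VSV-G gives, but it could be much or all of a passively loaded cargo's reading. Its share in your case has to be measured.

1. Make three independent preparations with each plasmid, side by side, with identical spins and resuspension volumes.
2. Read equal volumes beside buffer at your 10-fold dilution, and also undiluted and at 100-fold.
3. Compare the counts directly. A p30 ELISA can check a suspected yield difference, but do not rescale the background by it, since that relationship is not established.

If the untagged counts are near buffer or trivial beside the tagged counts, go ahead. If they are substantial, claim loading only when the tagged preparations clearly exceed their spread, and confirm with your Cre antibody on a blot. Without that separation, report Cre as not detected above untagged background.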